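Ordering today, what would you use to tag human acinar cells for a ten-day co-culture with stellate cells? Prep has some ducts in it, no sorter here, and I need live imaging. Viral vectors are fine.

I'd order two adenoviruses, one with an acinar promoter (preferably amylase, otherwise elastase) driving Cre, and one with a CMV or CAG lox-stop-lox GFP reporter. Acinar promoters fade within days in culture, so a direct reporter would go dark, whereas Cre leaves GFP on even after the cells turn duct-like.

Infect small clusters on isolation day at MOI 100 each in serum-free medium, and leave overnight at 4°C. Cold keeps the cells acinar during the long exposure, so the amylase promoter can still drive Cre on rewarming and more cells label. Wash three times, move to complete medium at 37°C, and add the stellate cells afterwards to limit carryover. Expect up to about a third to label, appearing over two to five warm days. The gain may vary, so infect one well at 37°C for comparison. Include a reporter-only well for leakiness and stellate cells given both viruses. Check specificity with amylase and KRT19 staining as soon as GFP appears, because acinar cells acquire KRT19 later.

Adenoviral signal should last ten days, since these cells divide little. A lentiviral reporter is better if you expect proliferation or extend the culture, but apply it at 37°C, as it transduces poorly in the cold.

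Confirm that the Cre virus is in stock, as a custom build takes weeks, and add fluorescent UEA-1 lectin to today's order as a fallback. It preferentially labels human acinar cells and can be followed live for about a week, though it may be faint by day ten. For imaging, phenol red-free medium and one brief session a day will help with either label.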